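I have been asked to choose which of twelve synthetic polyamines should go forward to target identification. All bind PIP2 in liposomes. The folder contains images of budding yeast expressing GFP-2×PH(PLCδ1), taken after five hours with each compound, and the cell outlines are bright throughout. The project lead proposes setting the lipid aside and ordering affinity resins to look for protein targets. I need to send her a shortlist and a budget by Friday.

At normal PIP2 levels, this probe can stay on the membrane despite an active PIP2 binder, probably because it outcompetes the compound. These images therefore cannot justify buying resins.

I first need to lower PIP2 partway. I will grow reporter cells carrying galactose-inducible myristoylated PI3K p110α, or its kinase-dead control, in raffinose. Then I will add 2% galactose for five hours, with and without each polyamine. The active enzyme alone must leave intermediate labeling, or I will adjust induction.

I will score over 100 cells per group in at least three experiments and subtract the treated percentage of labeled cells from the untreated percentage. Sequestration predicts a larger drop with active enzyme.

For a check without the probe, I will use soluble p110α, which is harmless alone, and look for greater growth inhibition than in kinase-dead cells on the same galactose plates.

Compounds passing both tests get a total PIP2 measurement before any resin order. The rest form my provisional shortlist, since this approach rests on neomycin alone.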